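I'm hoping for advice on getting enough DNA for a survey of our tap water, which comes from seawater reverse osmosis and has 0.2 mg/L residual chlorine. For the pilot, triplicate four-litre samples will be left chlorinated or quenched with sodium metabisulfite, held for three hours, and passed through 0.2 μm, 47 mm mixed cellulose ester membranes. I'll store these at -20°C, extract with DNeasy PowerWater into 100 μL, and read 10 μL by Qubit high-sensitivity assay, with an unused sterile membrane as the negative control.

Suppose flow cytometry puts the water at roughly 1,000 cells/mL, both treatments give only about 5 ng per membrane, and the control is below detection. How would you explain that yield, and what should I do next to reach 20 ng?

The cell count largely explains your yield. Four litres at 1,000 cells/mL contains about four million cells. At roughly 2–4 fg of DNA each, that is 8–16 ng before extraction losses, so recovering 5 ng is reasonable. Your Qubit aliquot contains about 0.5 ng, which is low but measurable, and the blank argues against substantial background.

Chlorine can damage DNA, but quenching made no difference, so exposure during the three-hour hold is not what limits you. There is simply very little biomass in the water.

Filter more water through each membrane. At about 1.25 ng per litre, 20 ng needs 16 litres, so I would use 20–25 litres, expecting roughly 25–30 ng and leaving enough after the Qubit reading. Water this clean should pass through one 47 mm membrane, and a peristaltic pump with an inline holder will make the volume manageable. Keep the same extraction and blank. Eluting in 50 μL can raise the concentration if needed, but the extra DNA has to come from the larger sample.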